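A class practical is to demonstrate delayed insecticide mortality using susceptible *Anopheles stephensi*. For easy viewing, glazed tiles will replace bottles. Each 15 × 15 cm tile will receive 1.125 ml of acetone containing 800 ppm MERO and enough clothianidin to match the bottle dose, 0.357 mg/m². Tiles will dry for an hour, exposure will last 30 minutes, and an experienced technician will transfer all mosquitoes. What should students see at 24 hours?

Model answer: Injury from clumsy handling is the usual classroom worry, but the technician's involvement takes care of that.

More important is that the dose has been borrowed from a different apparatus. Matching the amount per area matches what is laid down, but the biological effect belongs to the compound, its additives and the surface together.

Here the borrowed recipe contains MERO. Although insecticides in plain acetone transfer roughly by area, those needing this adjuvant can be 10–200 times less potent on tiles, for reasons still unknown. Students should see almost no deaths, and might decide that clothianidin doesn't work or that the colony is resistant.

The instructor should establish a tile recipe beforehand, beginning with MERO, because its concentration affects clothianidin far more on tiles than in bottles. Start at 2000 ppm and confirm that mosquitoes tolerate it alone. That change will still leave most alive at the bottle dose, so use this diluent for fivefold dilutions from 500 to about 0.006 mg/m². Roughly half should die near 1 mg/m², though the evidence for that figure is thin. For the class, choose a dose that kills nearly all on independently coated batches.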